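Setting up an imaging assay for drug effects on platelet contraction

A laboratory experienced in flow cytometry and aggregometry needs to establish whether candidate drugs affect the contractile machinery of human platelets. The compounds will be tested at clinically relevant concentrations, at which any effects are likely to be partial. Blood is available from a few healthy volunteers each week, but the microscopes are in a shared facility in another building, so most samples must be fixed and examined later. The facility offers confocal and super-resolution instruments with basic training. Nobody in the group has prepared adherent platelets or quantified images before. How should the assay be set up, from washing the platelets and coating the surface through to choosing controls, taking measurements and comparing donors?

Measure molecular packing by super-resolution, and confirm with force measurements. Partial myosin inhibition can loosen actin bundles and adhesions while leaving spread area, shape, alignment and adhesion length almost unchanged. Packing is an indirect indicator, so validate it against elastic micropost arrays, which can also be fixed and imaged later. Obtain them from a collaborator, and learn the handling on coverslips first.

Collect blood into ACD from donors who have avoided antiplatelet drugs and NSAIDs for ten days. Spin at 200 g for 15 minutes, add 1 µM PGE1 to the plasma, and pellet at 800 g for 10 minutes. Wash once, resuspend in HEPES Tyrode's with apyrase, and rest for 30 minutes. Check by flow cytometry that P-selectin remains low.

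Coat coverslips with 100 µg/mL fibrinogen for an hour and block with 1% BSA. For posts, stamp fibrinogen onto the tips and passivate the sides with Pluronic. Preincubate platelets with drug for 15 minutes, matching unbound clinical concentrations, then seed at about 10 million per mL with 1 mM calcium and 0.05 U/mL thrombin. After an hour at 37 °C, fix in 4% methanol-free PFA for 15 minutes. Permeabilise with 0.1% Triton and stain with phalloidin, adding myosin IIA on glass. Use separate coverslips for vinculin (Alexa Fluor 647) and phospho-myosin light chain. Keep posts submerged, as drying collapses them.

Every run needs matched vehicle, ideally 0.1% DMSO or less, and both a low and a full dose of blebbistatin, such as 3 and 50 µM, protected from blue light. Proceed to candidates only once the low dose is reliably detected.

Start with STED on 20 to 50 cells per condition, using 20 nm pixels. In Fiji, divide background-subtracted intensity across each actin bundle by its width, and measure median myosin cluster intensity. Both should fall. With facility help, add vinculin STORM and DBSCAN clustering, looking for larger, less dense nanoclusters.

By confocal, acquire 50 to 100 isolated cells per condition. Calculate force from post deflection and stiffness, and measure area and actin alignment to flag stronger effects. Stain and image each donor's conditions together, blinded and at fixed settings. Compare each drug with the same donor's vehicle, treating donors as replicates and starting with about six.

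If posts are unavailable, clot retraction is a cheap alternative at your own bench, though it also reflects integrin function.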